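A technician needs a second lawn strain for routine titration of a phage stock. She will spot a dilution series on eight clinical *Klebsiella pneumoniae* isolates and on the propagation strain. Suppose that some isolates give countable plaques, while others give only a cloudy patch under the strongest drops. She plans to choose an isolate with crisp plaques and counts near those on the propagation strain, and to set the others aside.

**1. When would setting aside the cloudy-patch isolates be a mistake?**

It could be a mistake in a host-range survey. Some clinical *K. pneumoniae* isolates with an opaque zone and no plaques raise the phage titre in broth, although most do not. A survey therefore needs a controlled 24-hour LB infection, at 0.1 phage per cell, for each of those pairs.

**2. Which detail decides whether she needs those cultures?**

Her purpose decides it. She is choosing a lawn for titration, and titration requires plaques that can be counted. An isolate on which the stock makes none is unsuitable, however well it might amplify phage in liquid. A day of culture and titration could not change her choice.

**3. What should she do?**

She should follow her plan. For each plaquing isolate, she calculates the titre as plaques divided by the product of the volume plated and the dilution, then divides by the titre on the propagation strain. She picks an isolate with a ratio near one and easily read plaques, and uses it as her second lawn.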